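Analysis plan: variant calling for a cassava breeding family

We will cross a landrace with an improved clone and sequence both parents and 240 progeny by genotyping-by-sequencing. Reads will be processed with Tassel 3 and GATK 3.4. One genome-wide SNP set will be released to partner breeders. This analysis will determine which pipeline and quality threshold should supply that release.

In an F1 family, a site should be heterozygous in none, about half or all of the progeny. A reported SNP with only a few heterozygotes is therefore very likely monomorphic. At such sites in cassava, Tassel 3 can yield roughly 30 times as many spurious SNPs as GATK 3.4, even with genotype quality (GQ) thresholds of 99 and 20 respectively. Accuracy at segregating markers is similar, so evaluating those alone would conceal the main difference.

**Preparation.** Both pipelines will receive identical reads. We will exclude unrelated samples, repetitive regions and sites fixed for the non-reference allele. After GQ filtering, we will retain sites called in at least 80% of individuals. No minor allele frequency (MAF) threshold will be applied.

**Scoring.** Observed heterozygosity (Ho) will be the fraction of called individuals that are heterozygous. Each pipeline's sites will be classified separately.

| Criterion | Inferred parents | Scored as errors |
|---|---|---|
| Ho <0.2 | AA×AA | Calls with the minor allele |
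| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor-allele homozygotes |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parental calls |
| Ho >0.8 | AA×aa | Homozygous progeny calls |

We will report each class on its own, since rankings can differ: Tassel does better where all progeny should be heterozygous. The scoring overlooks wrong calls that are compatible with inheritance and lacks validation against independent genotypes.

**Matching yield.** Because GQ scales are specific to each caller, we will test several thresholds and compare settings that give equal numbers of calls in the two middle classes.

**Decision.** We will first count SNPs with Ho <0.2 on one chromosome. If both counts are small relative to segregating SNPs, the other classes will decide. If both are large, we will remove those sites before release. Otherwise, where one pipeline gives several times more, we will release the other's calls.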